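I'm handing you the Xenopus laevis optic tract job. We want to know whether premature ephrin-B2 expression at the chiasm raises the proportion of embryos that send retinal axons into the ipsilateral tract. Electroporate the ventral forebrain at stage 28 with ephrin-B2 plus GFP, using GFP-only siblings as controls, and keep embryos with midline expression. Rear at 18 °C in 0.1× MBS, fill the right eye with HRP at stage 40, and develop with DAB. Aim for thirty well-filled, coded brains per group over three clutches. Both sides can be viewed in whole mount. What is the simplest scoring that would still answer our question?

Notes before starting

The question concerns the proportion of embryos, so one yes or no per brain might be enough. That would fail if controls were already mostly positive, leaving no room for an increase. But the Xenopus retinal projection is essentially all crossed at stage 40, with the normal ipsilateral component arriving around metamorphosis. An occasional stray fibre, or one misrouted by electroporation damage, will be represented in the GFP siblings. The baseline should be low.

Could a real response be too faint to register? Only a subset of early ganglion cells is likely to carry enough EphB to turn, so I may be looking for a handful of axons. Filling the whole eye samples that subset, though, and HRP with DAB can show individual fibres in this superficial tract. Staining density will not track axon number faithfully, which would matter for densitometry but hardly affects presence against an empty background. Weak fills are already excluded, and the contralateral tract shows me fill quality in each brain.

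Timing could also produce false negatives if the axons crossed before the protein appeared. Electroporation at stage 28 precedes their arrival at the chiasm around stage 32, leaving hours for expression at 18 °C, and more axons follow afterwards. By stage 40, diverted fibres should have climbed far enough to recognise. Selecting for midline GFP in both groups deals with missed targeting.

That leaves what counts as ipsilateral. With only the right eye filled, the side is unambiguous. Axons stalled or tangled at the chiasm have not entered the tract, and diffuse brown staining is not a fibre, so a clear definition handles both without sectioning.

I will score each coded whole mount as positive if at least one labelled axon can be followed from the chiasm into the right optic tract, then compare the proportions with an exact test stratified by clutch. Thirty per group should reveal a substantial increase, and I am confident this scoring answers what was asked.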